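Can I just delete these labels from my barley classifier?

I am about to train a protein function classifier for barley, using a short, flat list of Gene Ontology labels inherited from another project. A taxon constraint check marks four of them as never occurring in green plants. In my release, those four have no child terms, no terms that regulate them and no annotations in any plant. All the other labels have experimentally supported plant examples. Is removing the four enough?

Yes, remove them and train as usual.

Deletion causes trouble when it takes out a branch containing real plant functions. Some broad terms were written with animals in mind, yet curators have used their descendants, or terms that regulate them, for plant genes. If you were filtering such branches, you would instead assemble the permitted labels from experimental annotations across green plants, add their ancestors and examine each conflict. Existing predictions outside that set would move up to their closest permitted ancestors.

Your four terms have nothing below them, nothing regulating them and no plant annotations, so no curated plant biology can go with them. You also have no predictions to rescue, since training has not begun. Rebuilding the vocabulary would gain you nothing for this decision.

Drop the four columns from the label matrix, and record their identifiers and the ontology release. Confirm that each remaining label has enough positive examples to learn from. Then evaluate on held-out experimental annotations, keeping close homologs on the same side of the split.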